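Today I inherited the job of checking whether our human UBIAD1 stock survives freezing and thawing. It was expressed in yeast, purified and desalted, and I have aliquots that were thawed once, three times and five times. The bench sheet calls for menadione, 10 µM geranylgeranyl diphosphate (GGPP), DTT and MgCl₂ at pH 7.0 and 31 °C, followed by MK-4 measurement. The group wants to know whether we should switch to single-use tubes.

I should follow the bench sheet and leave the magnesium in. I would question it for crude microsomes with roughly 100 nM donor, where adding magnesium cuts MK-4 formation from GGPP even though it promotes the geranyl and farnesyl reactions up to 30 mM. My stock is purified, desalted enzyme from yeast, assayed at 10 µM GGPP. Magnesium stimulates that kind of preparation, and pH 7.0 and 31 °C suit it.

I will make one master mix, start replicate reactions with equal protein from each aliquot, and stop them while product is still accumulating linearly. After subtracting a no-enzyme blank, I will divide each rate by the once-thawed rate. A decline beyond the replicate scatter would justify single-use tubes.

Results differ among labs for reasons that remain untested, so I will confirm the sheet's conditions with a few spare tubes, omitting magnesium from some and shifting the pH in others. Those can run alongside the storage comparison, which goes ahead as written.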